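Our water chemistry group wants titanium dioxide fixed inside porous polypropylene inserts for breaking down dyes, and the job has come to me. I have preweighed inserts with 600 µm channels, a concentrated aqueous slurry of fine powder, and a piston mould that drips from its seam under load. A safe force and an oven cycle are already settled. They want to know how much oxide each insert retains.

I still need to choose the piston speed. Creeping down at 1–5 mm/min could reach full force yet leave these wide channels almost empty, probably because the slurry loses water and thickens before entering. I will start at 100–200 mm/min and drive without pause to the safe load.

That range is tentative and comes from another material. I will therefore try slower and faster strokes with identical force and heating, weigh the washed, dried inserts, and adopt a speed beyond which the gain stops growing.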